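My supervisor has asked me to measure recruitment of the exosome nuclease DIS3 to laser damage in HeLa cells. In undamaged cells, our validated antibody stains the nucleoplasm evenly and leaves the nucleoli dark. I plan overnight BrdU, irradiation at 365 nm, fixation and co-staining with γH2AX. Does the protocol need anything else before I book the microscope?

You can go ahead as planned. Stripes get missed when a protein sits mainly in nucleoli, as EXOSC10 does, and that is when an hour of 40 nM actinomycin D beforehand helps by releasing it. Your staining shows that DIS3 is already in the nucleoplasm, with no bright nucleoli to dominate the image, so the drug would only add stress. Sensitize with 10 µM BrdU, irradiate and stain as usual. Then score the share of γH2AX stripes containing DIS3 in 20–30 cells per preparation, over three experiments.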